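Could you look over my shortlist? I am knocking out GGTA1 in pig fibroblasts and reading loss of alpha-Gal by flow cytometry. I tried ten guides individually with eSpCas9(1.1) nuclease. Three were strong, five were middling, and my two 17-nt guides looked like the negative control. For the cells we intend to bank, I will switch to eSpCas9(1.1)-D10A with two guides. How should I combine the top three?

Put all ten guides back in and screen pairs with eSpCas9(1.1)-D10A itself. Even a truncated guide that looks dead with the nuclease can work in a nickase pair, so your shortlist could miss the best combination. Test opposite-strand, PAM-out pairs up to about 100 bp apart in independent triplicates, giving weak guides strong partners where possible. Subtract background from day-10 knockout, then divide by the day-3 transfected fraction. Discard a guide only when every pair containing it clearly loses. Rescue is not assured, and this screen will show whether it happens in pig cells.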